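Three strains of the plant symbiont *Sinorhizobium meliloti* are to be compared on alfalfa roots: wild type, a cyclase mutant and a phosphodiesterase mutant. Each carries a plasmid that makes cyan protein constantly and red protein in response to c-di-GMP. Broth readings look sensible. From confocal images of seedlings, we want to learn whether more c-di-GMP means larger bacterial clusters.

These strains share a plasmid but make different amounts of its red protein. Follow that difference into the data.

Write the observed cluster area as A = T × f, where T is the undisturbed area and f is the sensor's effect. If f falls as reporter expression rises, the strain with the largest T can show the smallest A. Broth fluorescence does not reveal f on roots, and rethresholding cannot undo changed behavior.

Two unknowns require a second measurement. Inoculate separate seedlings with each strain carrying only constitutive GFP, matching dose and imaging time. These estimate T, so they get the most plants and supply all areas and counts, including zeros.

Now estimate f = A/T for every strain, reddest first, and compare cluster number and compactness too. Where the versions agree, relative c-di-GMP is (red − background)/(cyan − background) within cyan outlines. Otherwise, that ratio may describe disturbed cells, so report the root level as unreliable and use constitutive mCherry to identify the outlying construct.

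Evidence for such disruption is qualitative and comes from a squid symbiont. Your comparison will show whether it applies here.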